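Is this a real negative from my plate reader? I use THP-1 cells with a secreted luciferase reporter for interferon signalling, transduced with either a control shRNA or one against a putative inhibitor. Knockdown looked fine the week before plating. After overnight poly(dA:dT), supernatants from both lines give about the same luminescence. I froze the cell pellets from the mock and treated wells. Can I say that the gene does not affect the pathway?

Not yet. Luminescence cannot tell you whether silencing lasted. Stimulation can restore an shRNA target overnight, even with no change in control cells, so last week's check is insufficient.

Thaw those pellets and run RT-qPCR for your gene. Subtract the reference Cq to obtain ΔCq, then compare 2^−(ΔCq_knockdown − ΔCq_control) between mock and treated wells. This is the share of transcript left. If treatment lifts it toward 1, your negative is uninterpretable, and you should switch to knockout or an acute inhibitor. How often this happens is unknown, so measure before assuming either way.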